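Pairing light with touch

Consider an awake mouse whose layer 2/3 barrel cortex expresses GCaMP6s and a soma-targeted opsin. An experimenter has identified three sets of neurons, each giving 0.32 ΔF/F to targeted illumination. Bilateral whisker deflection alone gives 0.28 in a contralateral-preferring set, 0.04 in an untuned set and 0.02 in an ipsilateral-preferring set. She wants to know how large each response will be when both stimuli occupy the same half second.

The answer depends on tuning. Although whisker input recruits strong inhibition, neurons that it drives well respond, on average, at about the sum of their separate responses. The net loss appears in untuned and oppositely tuned neurons.

Write P for the light response and S for the whisker response. The contralateral set is predicted by P + S, giving 0.60. The other sets are predicted by P + S − D, where D is roughly 0.1 ΔF/F, giving 0.26 and 0.24. Touch thus pulls these two below their response to light alone.

A single rule cannot fit all three. Subtracting D throughout puts the driven set too low by the entire correction, and omitting it throughout puts the others about 0.1 too high.

The value of D is not widely established and may vary with indicator, power and timing. To determine it locally, interleave blank, light, whisker and paired trials, then subtract each set's paired response from P + S. The result should be near zero for the most responsive neurons.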